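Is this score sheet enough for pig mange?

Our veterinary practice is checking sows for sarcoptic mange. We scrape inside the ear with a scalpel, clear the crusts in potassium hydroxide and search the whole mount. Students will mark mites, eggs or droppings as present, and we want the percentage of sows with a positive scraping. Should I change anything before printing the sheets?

Add two columns, and teach them from pictures. One is for mite pieces, meaning legs, mouthparts or bits of spiny body. The other is for broken eggshells, meaning split shells, halves, slivers or scraps. Scalpels slice mites and larvae leave shells behind, so students seeking whole specimens can call an infested sow negative. Have a second reader check slivers and scraps, which mimic debris.

Divide positive sows by sows examined, with and without the new columns. Human scrapings may lose up to roughly a third of positives this way, but that figure is tentative, so let your own comparison answer for pigs.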